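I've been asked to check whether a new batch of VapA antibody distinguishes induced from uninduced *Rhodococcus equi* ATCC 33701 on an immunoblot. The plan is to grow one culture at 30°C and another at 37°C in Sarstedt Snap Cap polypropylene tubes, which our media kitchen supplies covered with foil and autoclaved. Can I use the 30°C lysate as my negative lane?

My negative lane has to come from cells that aren't making detectable VapA. Otherwise I could mistake real protein for nonspecific binding and reject a good antibody.

Temperature doesn't always ensure that. Some plastic tubes, used straight from the package, turn vapA on at 30°C, and untreated Snap Caps can do so strongly. With those, I would move the cultures to glass.

Ours are autoclaved, though, and autoclaving eliminates VapA protein induction in this very product. That holds whatever the trigger turns out to be. Whether treated tubes also match glass for mRNA is unsettled, but I'm measuring only protein. The ordinary plan is sound, so here is what I'll do.

1. I'll collect the foil-covered tubes from the kitchen and grow an overnight starter in one at 30°C, in brain heart infusion at pH 7.
2. I'll dilute it to an OD600 of 0.1 in two more tubes, each holding 3 mL of broth.
3. I'll shake them at 200 rpm for 18 hours, one at 30°C and one at 37°C.
4. I'll read the final densities, pellet equal amounts of cells, and heat the pellets in SDS sample buffer.
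5. I'll run the lysates in neighboring lanes, transfer them, and stain for total protein, so that a blank lane can't be blamed on poor loading.
6. I'll block the membrane, probe with the new antibody and its secondary, and image both lanes in a single exposure.

A working antibody should give a clear VapA signal from the warmer culture and none from the cooler one. Nothing here calls for different vessels or an extra tube comparison. I'll start the overnight culture today and use the 30°C lysate as my negative lane.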